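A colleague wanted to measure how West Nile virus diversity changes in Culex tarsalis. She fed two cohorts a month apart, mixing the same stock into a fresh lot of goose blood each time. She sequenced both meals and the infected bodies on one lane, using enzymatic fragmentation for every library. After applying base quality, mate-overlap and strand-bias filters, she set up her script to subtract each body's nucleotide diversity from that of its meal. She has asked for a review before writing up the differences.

Viral RNA recovered from blood can carry false, low-frequency G>U changes, in amounts that vary by batch. Guanine oxidation is the likely cause, though it is unproven. Because the damage precedes library preparation, enzymatic fragmentation cannot prevent it, and the copied errors can pass all three filters. Input diversity may be inflated severalfold, which her subtraction would report as loss in the mosquito.

She should first compare all twelve substitution types across both meals and the bodies at matched depth. Working in genome orientation, with G>U separate from C>A, she should count the variants of each type X>Y and divide the Y bases at consensus X sites by total depth there. Rare G>U calls scattered along the genome and enriched only in meals suggest damage.

If one meal is affected, she can use the other as the baseline. If both are, she should sequence the stock or, failing that, exclude G>U in the affected frequency range from meals and bodies alike. She should then report diversity with and without G>U. Comparable spectra need no correction.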